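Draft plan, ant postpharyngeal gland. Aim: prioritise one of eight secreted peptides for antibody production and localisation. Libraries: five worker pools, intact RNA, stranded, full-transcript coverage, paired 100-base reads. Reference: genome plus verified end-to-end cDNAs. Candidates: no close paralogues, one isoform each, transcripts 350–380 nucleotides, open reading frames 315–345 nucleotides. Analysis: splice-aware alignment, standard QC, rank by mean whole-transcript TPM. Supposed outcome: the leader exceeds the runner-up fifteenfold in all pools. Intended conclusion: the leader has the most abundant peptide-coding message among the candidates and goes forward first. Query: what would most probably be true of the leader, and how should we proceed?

Could the lead be a counting artefact? Short transcripts can be lost during size selection, and their effective lengths are sensitive to insert size. But all eight are nearly the same length, so they share most of that bias. I can't see the remainder plausibly making a fifteenfold gap. Could reads be assigned to the wrong gene? Verified cDNAs, single isoforms and no close paralogues make that unlikely.

Could the reads come from something other than coding message? An abundant RNA from an untranslated region can inflate a whole-transcript count. Here, though, the reading frame fills most of each transcript, leaving only a few dozen untranslated bases. The libraries are stranded and cover the full transcripts, so antisense RNA and isolated fragments are poor explanations.

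What does the gland do that might mislead me? It exchanges material with nestmates through feeding and grooming, and its contents can change with worker age. Could it have acquired the RNA that way? I doubt that swallowed material would supply a dominant, intact ant message in every pool. Could a few unusual workers drive the result? The same lead in five pools argues against that. Heavy secretion could leave little peptide in the cells that make it, but that affects later staining, and the stated conclusion concerns only message.

Does the plan claim too much, then? I don't think so. It ranks transcripts to choose a first target and makes no claim about peptide abundance or function.

I am confident that the leader really has the most abundant peptide-coding message among these eight in the sampled tissue. Take it forward first for antibody production and localisation as planned.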